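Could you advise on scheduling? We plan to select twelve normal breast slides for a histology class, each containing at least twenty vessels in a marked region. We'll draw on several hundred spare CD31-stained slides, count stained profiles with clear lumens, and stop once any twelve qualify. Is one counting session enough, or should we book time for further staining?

You're tallying a mixed population through one identifying trait, which leaves out any members that lack it. Contaminant lists built from bacteria let archaea go unnoticed in DNA surveys for a comparable reason.

In breast lobules, many capillaries can stain for CD36 and not CD31, making normal tissue look less vascular than it is beside carcinoma. The evidence varies by laboratory, so someone comparing densities should check, and count validated vessels with either marker.

But that error only lowers a count, and you are certifying a minimum. A slide with twenty visible vessels has at least twenty, however many remain unstained. Passing over an adequate slide does no harm when any twelve will serve.

Book the one session, use the CD31 slides as they are, and keep the first twelve that qualify.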